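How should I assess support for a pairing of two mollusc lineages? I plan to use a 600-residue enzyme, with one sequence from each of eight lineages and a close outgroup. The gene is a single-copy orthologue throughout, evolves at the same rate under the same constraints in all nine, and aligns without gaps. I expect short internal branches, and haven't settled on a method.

Most people would ask about mixed paralogues, but your single-copy orthologues dispose of that.

Short internodes raise a subtler question, since a faint signal is easily swamped by any side trait that contributes to the score. In dopamine transporter imaging, small heads can read as having higher binding merely because of how scans are scaled and sampled. The suspected equivalent in phylogenetics is that fast lineages cluster, leaving slow ones united by the ancestral residues they kept.

For that to happen, some lineages must be slower than others. Yours share one rate, so there is no fast set to be drawn away and no slow remainder.

Choose a substitution model, run maximum likelihood with 1,000 bootstrap replicates, and check sensitivity to model and sampling as usual. If the pairing is well supported and stable, accept it as this gene's best estimate.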